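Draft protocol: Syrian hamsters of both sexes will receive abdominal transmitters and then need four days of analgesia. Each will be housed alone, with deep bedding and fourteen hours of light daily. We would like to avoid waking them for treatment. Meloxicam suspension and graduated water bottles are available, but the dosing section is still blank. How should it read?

Comments: The usual objection to medicated bottles, that cage mates take unequal shares, doesn't apply to animals housed alone. What remains is that a sleeping animal stops dosing itself. Any drug cleared much faster than the rest period passes will run low before drinking resumes.

In mice, night drinking and a 2.3-hour half-life leave meloxicam below its estimated therapeutic range by day, despite adequate total intake. Laboratory hamsters are nocturnal too, so their bottle readings could overstate cover. Their clearance may differ, which makes this a suspicion.

1. Don't borrow the mouse dose of 20 mg/kg/day. Within five days it can cause gut injury and serious illness in mice, particularly females.
2. Establish the hamster half-life, and calculate the fraction left after rest as 0.5^(hours ÷ half-life).
3. If little remains, choose another drug or route with the veterinarian. Cover surgery separately.
4. Validate any untested regimen in both sexes, with stomach and small-intestine histology and plasma taken at lights-on and lights-off, early and late in treatment.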